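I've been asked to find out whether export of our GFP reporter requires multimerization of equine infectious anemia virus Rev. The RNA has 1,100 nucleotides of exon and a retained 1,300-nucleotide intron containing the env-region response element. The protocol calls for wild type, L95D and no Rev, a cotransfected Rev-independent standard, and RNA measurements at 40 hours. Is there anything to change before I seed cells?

Uneven transfection is the first objection anyone would make, and the cotransfected standard takes care of it.

That leaves the inference itself, in which I break something once and presume I know all that broke. Molecules are seldom so neatly partitioned. When two activities rely on the same region, both can go, and the one I set out to study seems more necessary than it is. I remember this from HIV serology, where a mutation that plugs a hole in the envelope's sugar coat also defeats antibodies aimed beside the hole, so responses to the hole get overcounted.

What else must Rev do? It has to enter the nucleus, bind the RNA and recruit the export receptor CRM1. I couldn't guess the casualty from the residue's position, but L95D is known to keep both binding activities and lose nuclear localization. My reporter would fall to background whatever its needs, and I'd record a requirement I had never tested.

So the cells can wait while I fuse an SV40 nuclear localization signal to full-length L95D, just before the stop codon. Because that restores localization only partly, I'll also make E109K, which is milder but normally localized. I'll stain for both, check self-association, and run short and long control transcripts across Rev doses. I'll claim dependence only if my reporter suffers clearly more than the short control. Longer RNAs tend to be more dependent, with no universal cutoff, so the answer will apply to this transcript alone, at 2,400 nucleotides including its intron.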